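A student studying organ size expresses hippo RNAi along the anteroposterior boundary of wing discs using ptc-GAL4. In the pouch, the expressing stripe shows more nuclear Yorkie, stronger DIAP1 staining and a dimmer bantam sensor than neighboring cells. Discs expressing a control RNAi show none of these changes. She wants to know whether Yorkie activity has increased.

**1. When would these readouts be unreliable, and does that apply here?**

They can mislead after TOR is manipulated. Inhibition can send Yorkie into pouch nuclei while its binding and output fall, and hyperactivation can lower DIAP1 and bantam without detectable Yorkie loss. Those cases call for transcriptional reporters. She has knocked down Hippo itself, so the standard interpretation holds.

**2. What does each observation mean?**

With less Hippo, Warts is less active and phosphorylates less Yorkie, allowing it to enter the nucleus. Yorkie then induces diap1 and bantam. DIAP1 staining rises, and the sensor dims because bantam represses it. All three changes follow from the pathway she altered.

**3. How should she quantify and report the result?**

She should subtract background, then calculate stripe-to-neighbor ratios for DIAP1, sensor GFP and the nuclear fraction of Yorkie. She should compare these with matching regions in control discs, using one disc per larva. If the differences hold, she can report that hippo knockdown increases Yorkie activity. This conclusion does not require chromatin immunoprecipitation.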